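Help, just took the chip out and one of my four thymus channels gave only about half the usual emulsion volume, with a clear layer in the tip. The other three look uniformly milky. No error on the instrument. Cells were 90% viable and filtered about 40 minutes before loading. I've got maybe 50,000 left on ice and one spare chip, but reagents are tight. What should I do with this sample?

That sounds like a clog or wetting failure, which can happen without an instrument error. If this sample is essential, rerun it now on the spare chip, provided the cells still look good. First get the three good channels into the RT incubation. Photograph the bad tip and incubate that emulsion in its own tube too, since those reagents are already spent.

Assuming this is 10x, low volume points most strongly to a clog, plausibly from clumps or DNA released by thymocytes while they sat. A wetting failure, bubble or short-loaded well is next. Substantial leftover liquid in the sample or bead well supports a clog, while uneven emulsion with a clear aqueous phase suggests failed partitioning. Clear liquid at the bottom of the tip may simply be oil drawn up because there was too little emulsion.

Recount the remaining cells and check for clumps. If viability is about 80% or better, mix gently, pass them through a 40 micron tip strainer immediately before loading, and count again. Your 50,000 should cover a typical load even with losses. Avoid washing unless they are too dilute or full of debris. If necessary, spin at 300 to 400 g for five minutes in the cold and resuspend in a small volume of PBS with 0.04% BSA, keeping the supernatant until you have counted.

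Use fresh master mix and properly equilibrated beads, avoid bubbles, and fill unused wells as your chip's guide specifies, usually with 50% glycerol. Don't reload the failed mixture.

If viability has dropped badly, or this is a dispensable replicate, save the reagents and take the original through cDNA amplification. A reasonable trace justifies shallow sequencing, although only the barcode rank plot and cell profiles will show whether partitioning worked. A clog often leaves fewer but usable cells, while a wetting failure usually does not.

Send 10x the photos, lot numbers and run logs, as they often replace reagents and chips after these failures.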